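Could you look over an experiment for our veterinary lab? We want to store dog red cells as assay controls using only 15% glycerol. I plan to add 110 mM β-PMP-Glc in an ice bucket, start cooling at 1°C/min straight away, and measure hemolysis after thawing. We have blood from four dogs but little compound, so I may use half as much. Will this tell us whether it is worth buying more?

Give the mixture 10 minutes at room temperature first. With cold or skipped preincubation, this ice recrystallization inhibitor can leave recovery 10–20 percentage points below glycerol alone, so you could reject a useful additive. Halving the dose can also turn protection into harm.

The timing evidence is thin and may not transfer to dogs. Compare 0, 5, 10 and 30 minutes, both on ice and at room temperature, each with its own glycerol control. Stagger additions to keep exposures exact. Then test doses above and below 110 mM, and base your purchase on post-thaw recovery.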